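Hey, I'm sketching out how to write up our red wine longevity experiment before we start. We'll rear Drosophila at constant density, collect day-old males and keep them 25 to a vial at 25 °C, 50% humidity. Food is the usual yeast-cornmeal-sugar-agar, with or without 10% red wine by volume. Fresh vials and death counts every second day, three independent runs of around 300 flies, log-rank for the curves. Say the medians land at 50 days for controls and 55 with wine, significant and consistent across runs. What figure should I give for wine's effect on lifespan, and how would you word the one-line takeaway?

Let's put the two vials side by side and ask what differs. Rearing density, sex, temperature and handling are shared, so those should cancel. Wine brings roughly 1.3% ethanol before evaporation, plus acids and polyphenols, but these are all part of the treatment we chose. We would need an ethanol-matched arm only to credit something beyond the alcohol.

One thing that need not cancel is how much the flies eat. If wine put them off their food, could we be seeing dietary restriction? To explain five extra days, we would probably need a substantial, sustained drop in intake, because male lifespan generally responds less to restriction than female lifespan does. Yet these animals live on fermenting fruit and readily accept food with this little ethanol, so strong aversion is unlikely. Even a small change in feeding would be one route by which adding wine affects lifespan, and the measured difference would stand.

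We should also look at the recipe. If wine replaces some of the water, yeast and sugar concentrations stay matched. If we stir it into finished food, we dilute them by a tenth. That is mild beside the twofold or greater dilutions commonly used for restriction, and flies can partly compensate by eating more, so it is unlikely to account for the gain. Since we haven't started, we can simply make both foods to the same final volume.

So we take (55 − 50)/50 and report a 10% increase in median lifespan, or five days, alongside the log-rank result. Our takeaway can read: "Supplementing food with 10% (v/v) red wine increased the median lifespan of male Drosophila by 10%, from 50 to 55 days, consistently across three independent experiments."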